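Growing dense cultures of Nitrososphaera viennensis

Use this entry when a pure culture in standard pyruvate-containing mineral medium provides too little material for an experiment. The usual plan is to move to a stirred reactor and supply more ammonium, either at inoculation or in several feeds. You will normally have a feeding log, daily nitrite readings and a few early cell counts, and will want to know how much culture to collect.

1. **Provide at least 1 mol of pyruvate for every 2 mol of ammonium, including all feeds.** A cumulative 8 mM ammonium needs 4 mM pyruvate. The cells obtain carbon from CO2, but pyruvate is consumed in removing their peroxide, so demand follows the ammonia oxidized. The evidence for this exact ratio is thin, and step 4 checks it in your own vessel.

2. **Begin with 0.5% CO2 at pH 7.5.** Plain air slows growth, apparently by stripping CO2, while 2% can leave more ammonium unused.

3. **Establish the early yield.** Divide the gain in cells by the gain in nitrite. Expect about 3–3.5 × 10⁷ cells/mL per mM in batch. In continuous culture, recalibrate at each dilution rate because the yield changes.

4. **Measure cells right up to harvest.** A culture short of pyruvate can stop growing and still produce nitrite. It looks healthy by that assay, yet extrapolation can overstate its density by half or more. Fluorometric measurement of extracted DNA, calibrated against qPCR, is a quick alternative to counting.

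5. **Act when cell numbers flatten while nitrite rises.** Add pyruvate equal to half the cumulative ammonium minus the pyruvate already supplied, then recount to verify that growth resumes. Waiting for oxidation to stall wastes ammonium on cells that are no longer dividing.

6. **Check purity and wall growth.** Pyruvate favours bacterial contaminants, and biofilm both makes nitrite and sheds cells. To detect attached cells after a run, drain, rinse and refill with sterile medium, then watch for prompt nitrite production.

7. **Size the harvest from a measured density.** Volume equals cells required ÷ (cells per mL × fraction recovered). If an undersupplied culture cannot be counted, enter its last measured density or known plateau, because the later nitrite may represent no new cells at all.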